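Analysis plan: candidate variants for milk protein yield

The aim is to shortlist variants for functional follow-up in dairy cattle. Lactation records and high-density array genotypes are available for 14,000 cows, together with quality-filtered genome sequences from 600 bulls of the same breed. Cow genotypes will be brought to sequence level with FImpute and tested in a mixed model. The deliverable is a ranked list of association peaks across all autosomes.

Ranking requires knowing where imputation fails. Short regions combining abundant sequence variants with few array markers can halt FImpute for a whole chromosome or silently yield unreliable genotypes, despite quality filtering.

Before imputation, we will therefore compare both counts in every 1-Mb window with chromosome medians and record the outliers. If a chromosome halts, we will rerun it with its most extreme block deleted from all inputs and its markers renumbered, reporting that interval as untested. Because density alone does not prove failure, retained outliers will be cross-validated in the bulls. Peaks in windows with true-versus-imputed correlations below about 0.7 will be marked unreliable.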